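A hasty reader would call a yeast complex I mutant active because its preparation oxidises NADH. Yet a contaminating enzyme, NDH2, can supply that entire rate, and enzyme-free blanks miss it. A substrate that NDH2 essentially cannot use separates them.

Likewise, a cell's faster mass gain on entering mitosis looks like extra biosynthesis, but the excess can come from swelling, possibly through ion uptake. Both readings pool two sources and credit only one, which is therefore exaggerated.

Exercise.

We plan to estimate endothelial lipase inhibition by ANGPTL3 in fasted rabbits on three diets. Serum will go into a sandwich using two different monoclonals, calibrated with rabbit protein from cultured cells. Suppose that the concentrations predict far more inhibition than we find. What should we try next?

Solution. Antibody binding, like NADH oxidation, can have several sources. Active trimers correspond to complex I, and any monomers to NDH2, making the inhibitor seem too plentiful. Human serum ANGPTL3 appears to be mostly full-length monomer that cannot inhibit this lipase, whereas recombinant standards are mostly trimer. For rabbits, that is a suspicion to test.

Use one rabbit-reactive N-terminal monoclonal for both capture and detection, so that a monomer's only epitope is already occupied. Run both assays across size-fractionated serum, looking for a later peak seen only by the original sandwich, and confirm it as monomer by immunoprecipitation and blue native PAGE. Finally, spike serum separately with verified trimer and a monomeric mutant. Only the trimer should appreciably raise the new signal.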